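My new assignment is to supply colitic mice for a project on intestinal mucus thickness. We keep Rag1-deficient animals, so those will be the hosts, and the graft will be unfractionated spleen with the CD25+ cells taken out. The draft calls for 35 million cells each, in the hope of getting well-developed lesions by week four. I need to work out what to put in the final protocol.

Absolute cell numbers can change the outcome of a transfer even when every percentage stays the same. In specific pathogen-free Rag2-deficient mice on the C57BL/6 background, this graft produces severe colitis at 20 million cells and normal colons at 40 million. The protection depends jointly on plentiful conventional CD4 cells, B cells and Foxp3+ cells that lack CD25.

My graft keeps the last two, and 35 million brings the first close to the protective level. I can't assume where the threshold lies for our Rag1 colony, so I need a pilot.

I'll divide a single preparation and inject matched mice intravenously with 20 or 35 million. Someone blind to dose will score the colons on day 28, or earlier for any mouse reaching a humane endpoint. Weights won't suffice, since a mouse can gain while badly inflamed. This will tell me whether the larger dose protects, though not why.

If neither group gets colitis, I'll check depletion and microbiota and try fewer cells. If 35 million gives clear disease that is no milder, it stays. If it gives less, I'll write in 20 million.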